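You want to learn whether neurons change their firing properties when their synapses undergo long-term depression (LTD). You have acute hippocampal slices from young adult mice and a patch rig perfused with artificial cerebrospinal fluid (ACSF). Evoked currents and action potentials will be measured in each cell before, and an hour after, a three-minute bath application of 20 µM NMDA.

**1. Why is rinsing an unreliable way to finish this treatment?**

Even this brief dose can leave some neurons depolarized for good. The likely explanation is that NMDA leaves tissue slowly while depolarization removes magnesium block, keeping current flowing. Omitting those neurons may skew the sample toward resistant ones.

**2. How should the solutions be delivered?**

Work throughout in ACSF with 1.3 mM Mg²⁺ and 1 mM ascorbate. Go straight from NMDA to a primed line of 100 µM APV, an NMDA receptor antagonist, for five minutes, and then back to ACSF. Match the tubing delays, since early APV can prevent LTD and late APV prolongs excitation. These settings work but have not been shown to be optimal.

**3. How can you tell that it worked?**

Look for several minutes of firing followed by a lasting return to near resting potential, and count any exceptions. Expect evoked currents to be roughly a third smaller at an hour. Compare firing changes with time-matched APV-only controls, because spike threshold and upstroke drift during long recordings.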